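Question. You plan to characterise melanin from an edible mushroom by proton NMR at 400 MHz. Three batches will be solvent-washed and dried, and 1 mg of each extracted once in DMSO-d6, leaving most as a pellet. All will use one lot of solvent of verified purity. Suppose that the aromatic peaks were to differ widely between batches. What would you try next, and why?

Model answer. Dirty solvent is the obvious suspect, but a single verified lot excludes it. The weaker point is that everything released by a particle is being treated as its substance. Material held on the outside then adds to the apparent contents. Phage uptake by animal cells is overestimated for this reason, as phage clinging to the surface are counted with those inside unless displaced beforehand.

Here, mushroom metabolites may cling to the grains in varying amounts. They would exaggerate the aromatic signal and suggest structural differences where none exist. This needs testing, but neuromelanin sets a precedent: roughly 5% dissolves, and its first extract can show a pigment-like 7.2 ppm peak that further extraction removes.

I would keep each pellet and extract it two or three more times in 0.7 mL of fresh solvent. Very slow stirring for 48 hours suffices for neuromelanin, so I would begin there, without sonication. Expecting dilute solutions, I would suppress water and collect about 8,000 scans each time. I would also measure diffusion before assigning anything. If small adsorbed compounds are responsible, the variable peaks should diffuse rapidly and dwindle with each round.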